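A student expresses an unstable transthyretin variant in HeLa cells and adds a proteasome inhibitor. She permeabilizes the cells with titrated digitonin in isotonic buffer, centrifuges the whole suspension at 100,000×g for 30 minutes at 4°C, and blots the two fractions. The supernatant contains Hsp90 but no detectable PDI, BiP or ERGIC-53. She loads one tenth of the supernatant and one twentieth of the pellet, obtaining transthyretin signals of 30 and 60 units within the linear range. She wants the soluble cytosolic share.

**Question 1. Can she read the supernatant band as soluble cytosolic protein?**

Yes. That reading becomes unsafe when a digitonin extract is spun at only about 16,000×g. Small transport vesicles then remain suspended, and their cargo appears cytosolic although it has never crossed a membrane. PDI and BiP can be absent from such a supernatant because they largely stay in the ER.

Her one spin was at 100,000×g, which sediments these vesicles along with the bulk ER. The absence of ERGIC-53 agrees with this. Hsp90 shows that cytosol was extracted, and the absence of PDI and BiP argues against ER rupture. She can go ahead with the ordinary two-fraction calculation without another spin.

**Question 2. What is the share, and how is it calculated?**

First, scale each band to its whole fraction so that both represent the same number of cells. The supernatant contains 30 × 10 = 300 units, and the pellet contains 60 × 20 = 1,200 units.

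Next, add these values to obtain the recovered total of 1,500 units.

Finally, divide the supernatant by that total. The soluble cytosolic share is 300/1,500, or 20%. Her single pellet already includes both large membranes and small vesicles, so nothing is missing from the denominator.

**Question 3. How should she describe the result?**

She can write that 20% of the recovered variant was soluble in the cytosolic extract during proteasome inhibition. This describes accumulation while degradation is blocked and does not give the normal rate of export from the ER. It also excludes any cytosolic protein that aggregated or stuck to membrane surfaces, since that material would pellet.

To call the soluble material retrotranslocated, she should show that it had first entered the ER, for example by establishing that its signal peptide was removed. Protein that failed to be imported would also appear in the cytosol.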